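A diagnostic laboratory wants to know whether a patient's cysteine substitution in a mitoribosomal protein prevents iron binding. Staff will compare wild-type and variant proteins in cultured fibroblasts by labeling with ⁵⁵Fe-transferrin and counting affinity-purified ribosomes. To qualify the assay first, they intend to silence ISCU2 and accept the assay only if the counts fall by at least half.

**Could a sound assay fail this qualification?**

Yes. Without ISCU2, fibroblasts may hoard mitochondrial iron, which probably contaminates the resin as aggregates. If background is one unit and cluster iron two, tripling background hides total cluster loss. The effect is thinly documented and inconsistent across laboratories, so staff should pilot it by counting lysates and control resin after silencing.

**What should qualify the assay instead?**

They should silence the ligating subunits of every cluster, which can remove the signal without changing cellular iron. The tag belongs on a non-ligating subunit, with an identically tagged, unrelated mitochondrial protein defining background. Lysate ⁵⁵Fe per milligram must be similar throughout. Resin counts per milligram of input should start above background and approach it after silencing.

**How is the variant then judged?**

They should silence the affected subunit, add back RNAi-resistant wild type or variant, and measure counts, assembly and mitochondrial translation. Failure matters only if the variant is expressed and the wild type rescues. If partner blots show disassembly, lost iron may be secondary.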